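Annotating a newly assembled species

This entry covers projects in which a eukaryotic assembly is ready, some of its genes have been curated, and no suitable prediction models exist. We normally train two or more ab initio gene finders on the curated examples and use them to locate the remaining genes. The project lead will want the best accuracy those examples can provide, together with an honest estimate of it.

1. Divide curated genes into training, tuning and one test chromosome. Independent testing keeps the estimate honest.
2. Cut out identical training genes with margins of 250, 500 and 1,000 bases, correcting their coordinates. Margin length can be worth as much as extra curation, so never simply accept the default.
3. Fit every finder to every version, then predict the chromosomes holding tuning genes. Responses differ: long margins may lower SNAP's exon accuracy by up to ten points or so while leaving GlimmerHMM's nearly untouched.
4. Assess only curated start-to-stop regions, as other predictions may be true genes. Require both exon boundaries to agree, and calculate correct/reference for sensitivity and correct/predicted for specificity.
5. Choose margins per finder at the level you need, whether nucleotide, exon or gene, because these move differently. If sharing is unavoidable, suit the most affected finder.
6. Resample training genes to verify the choice, because evidence from other genomes is sparse. Use the test chromosome once.
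7. Revisit margins after adding genes, since their effect can increase.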